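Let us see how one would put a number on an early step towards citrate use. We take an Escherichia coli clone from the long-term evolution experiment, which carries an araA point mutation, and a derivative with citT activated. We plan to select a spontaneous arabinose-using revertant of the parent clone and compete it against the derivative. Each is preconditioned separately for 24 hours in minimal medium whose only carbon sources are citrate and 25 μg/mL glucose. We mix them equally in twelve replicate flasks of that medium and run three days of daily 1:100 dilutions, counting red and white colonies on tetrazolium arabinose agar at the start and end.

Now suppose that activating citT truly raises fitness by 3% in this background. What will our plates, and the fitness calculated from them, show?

Colony colour reports arabinose use, so my citT derivative will be red and the revertant parent white. Citrate use does not set the colour on this agar, and I am simply counting descendants of each strain.

Could the marker supply or hide 3%? There is no arabinose in the flasks, and this reversion is ordinarily neutral in this medium to within roughly 1%. A secondary mutation of sufficient size is possible but unlikely in one spontaneous revertant. Competing it against its unmarked parent would check both. If citT did nothing, I would expect the starting ratio to persist.

Citrate use might also leave the precultures at different densities, but the initial plate counts account for that.

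Three 100-fold regrowths give about 20 generations, or 13.8 natural-log units of growth. A 3% advantage shifts the log ratio by about 0.41, multiplying red over white by 1.5. I therefore expect the plates to move from 50:50 to about 60% red and 40% white. The ratio of realised growth rates, including the dilutions, should be about 1.03. With a few hundred colonies per count, twelve flasks should resolve that clearly.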